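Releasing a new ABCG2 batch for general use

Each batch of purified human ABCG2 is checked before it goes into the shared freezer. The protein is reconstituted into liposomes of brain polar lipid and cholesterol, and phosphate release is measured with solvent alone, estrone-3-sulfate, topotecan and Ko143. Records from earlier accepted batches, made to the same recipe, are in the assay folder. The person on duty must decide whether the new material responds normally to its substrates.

1. Require both substrates to raise hydrolysis above the solvent rate. This ordinary criterion is correct here. A transported drug lowers the rate when the empty transporter cycles faster than the loaded one, as happens with topotecan in nanodiscs. These batches are in liposomes, where the empty cycle is slow and both compounds stimulate, so no allowance for a reversed response is needed.

2. Run all four conditions together on the same preparation. Use 37 °C, 2 mM ATP, 10 mM MgCl₂ and 50 µM substrate, with equal solvent in every tube. This leaves the added compound as the only difference between reactions.

3. Take several time points in replicate, and include phosphate standards and protein-free liposomes. Fit the linear portion and subtract the blank slope, because ATP releases a little phosphate without any enzyme.

4. Confirm that Ko143 suppresses activity. Substantial hydrolysis that resists this inhibitor suggests a contaminating ATPase, which would dilute the apparent stimulation.

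5. Calculate the rate per milligram of protein, then divide each substrate rate by the solvent rate. Expect a severalfold increase with estrone-3-sulfate and a clear increase with topotecan. Check both the rates and the ratios against the folder, since a largely inactive batch can still give normal ratios.

6. Treat absent stimulation, or a decrease with topotecan, as a fault. Check the drug stock, protein incorporation and detergent removal, and then repeat the assay. The behavior of nanodiscs does not excuse a failure in these vesicles.

7. Release the batch if both substrates stimulate, Ko143 inhibits and the rates lie within the usual range. Write the lipid recipe on the record so that users know what was tested. Both compounds are established substrates with known responses in this membrane, so the check needs no second membrane system or transport assay.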